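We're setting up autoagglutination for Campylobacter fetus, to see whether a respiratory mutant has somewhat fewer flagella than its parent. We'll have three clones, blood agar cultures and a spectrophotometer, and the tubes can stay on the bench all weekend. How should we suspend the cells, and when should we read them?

You're asking a whole population to report the loss of some contributors, and those left may deliver the entire response. Mice can perform memory tasks normally when many neurons in the relevant region lack a key receptor, possibly because the rest cover for them.

Your flagellated cells might similarly bring down the suspension, so I suspect a weekend in the usual PBS could give false reassurance.

For C. jejuni, the medium matters: a partial defect can be absent in PBS and plain Mueller-Hinton broth, but evident in broth plus 0.002% Tween-20. Why is unproven, as is transfer to your species. Try all three at an OD600 of 1.0, first checking that your parent settles and an aflagellate strain doesn't. Compare at 24 hours, adding earlier tubes if parent and mutant have both cleared.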